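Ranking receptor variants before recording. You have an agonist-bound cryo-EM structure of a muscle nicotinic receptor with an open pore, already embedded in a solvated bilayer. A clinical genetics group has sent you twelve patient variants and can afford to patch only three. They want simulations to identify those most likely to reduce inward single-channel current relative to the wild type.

A cryo-EM structure can have an open pore yet constricted extracellular entrances. Restrained to those coordinates, it may rectify falsely and pass severalfold too little inward current, masking differences between variants. Before ranking, run about four 1 µs replicates without backbone restraints or voltage, weakly tethering the agonist. Once domain RMSDs and entrance radii plateau, choose at least two snapshots with hydrated pores. Restrain each backbone to its own snapshot under voltage. Evidence for this remedy is limited, so first check wild-type conductance against recordings in both directions.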